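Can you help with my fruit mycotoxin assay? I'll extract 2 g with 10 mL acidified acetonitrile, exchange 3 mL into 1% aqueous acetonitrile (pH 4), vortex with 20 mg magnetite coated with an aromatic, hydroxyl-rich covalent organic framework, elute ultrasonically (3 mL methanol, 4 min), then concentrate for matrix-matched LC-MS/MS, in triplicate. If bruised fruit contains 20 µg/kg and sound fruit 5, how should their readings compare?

If your readings proved wrong despite tight triplicates and a good calibration curve, I would look for losses during preparation, which standards spiked into finished extract cannot see. Elution is a candidate, because an aromatic, hydroxyl-rich framework can retain mycotoxins through stacking and hydrogen bonding. However, 3 mL of methanol on 20 mg is a generous 150 mL per gram, helped by sonication. Any constant fractional loss also cancels in your comparison: 80% recovery would give 16 and 4 µg/kg, still fourfold apart.

To distort the ratio, recovery would have to differ between the samples. Your aliquot represents roughly 0.6 g of fruit, so it carries about 12 or 3 ng of analyte, far too little to saturate that much sorbent. Bruising could change the phenolics that compete for binding or suppress ionisation, but both extracts are brought to the same solvent and pH and then cleaned up. Erasing the difference would require the bruised fruit's response per nanogram to fall to a quarter of the sound fruit's, and a modest shift is much more plausible.

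You should expect the bruised fruit to read about four times as high as the sound fruit, provided 5 µg/kg is above your quantification limit. The readings should be near 20 and 5 µg/kg if your standards pass through the whole preparation, or somewhat lower in proportion if they are spiked afterwards. A spike added before extraction will measure that recovery.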